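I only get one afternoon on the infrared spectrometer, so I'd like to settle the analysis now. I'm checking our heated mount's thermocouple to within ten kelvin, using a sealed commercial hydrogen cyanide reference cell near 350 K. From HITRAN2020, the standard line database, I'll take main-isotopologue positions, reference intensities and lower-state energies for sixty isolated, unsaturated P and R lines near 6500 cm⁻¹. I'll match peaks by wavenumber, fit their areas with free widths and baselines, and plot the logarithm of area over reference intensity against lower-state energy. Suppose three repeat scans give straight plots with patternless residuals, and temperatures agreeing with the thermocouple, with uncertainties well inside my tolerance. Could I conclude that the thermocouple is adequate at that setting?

Dividing each area by its reference intensity leaves a Boltzmann factor, so our slope is 1.439 cm K multiplied by the difference between 1/296 K and 1/T. Path length, gas amount and partition function all go into the intercept, and stimulated emission is negligible at 6500 cm⁻¹. Near 350 K, ten kelvin changes the slope by about 0.00012 per wavenumber. Sixty lines should span upward of 1,000 cm⁻¹ in lower-state energy, so hiding that error would take a systematic tilt of at least twelve percent across the plot.

The cell's contents could matter, since many commercial hydrogen cyanide cells are filled with the carbon-13 form. That band is shifted by tens of wavenumbers and has different line spacing, though. We might get a few accidental matches, but hardly sixty across both branches that also fall on a straight line. Misassigned hot-band lines would likewise stand out in the residuals.

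Heating also raises the pressure in a sealed cell and may release gas from its walls. Free widths accommodate the broadening, and a changed amount of gas scales every line together. Drift during a scan, or a sloping instrument response, would tend to separate the P and R branches, because similar energies occur on opposite sides of the band. Patternless residuals in three scans argue against both, and against troublesome window fringes.

The database could carry a smooth intensity error that repeats would never reveal. But twelve percent is large for relative intensities within one such band, and it would have to cancel a thermocouple error in both sign and size. The same coincidence would be needed for cooler windows to pull the average gas temperature into agreement with a faulty sensor.

So yes, given those results we could conclude with good confidence that the thermocouple is adequate to within ten kelvin at that setting. The analysis can stay as it is for the afternoon.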